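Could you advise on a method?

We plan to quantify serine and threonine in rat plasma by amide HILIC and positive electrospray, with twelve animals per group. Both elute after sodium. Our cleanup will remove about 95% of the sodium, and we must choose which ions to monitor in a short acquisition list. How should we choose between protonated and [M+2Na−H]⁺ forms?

Your cleanup removes something that contributes to one signal but also obstructs detection. Clearing an obstruction can bring weak signals up, much as washing cat faeces with solvent removes PCR inhibitors that hide parasite DNA. Here the obstruction is sodium in the spray, so writing off its adducts could cost you useful ions.

For polar amino acids eluting after sodium, [M+2Na−H]⁺ areas can rise even with over 90% removed, probably because suppression matters more than supply. Falls are expected only among the earliest, least polar ones. Record both forms in desalted and precipitated-only pilot extracts. Then spike eight levels into plasma and process them, since adduct responses can saturate, and choose the stronger ion with at least five levels within ±15% of nominal.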